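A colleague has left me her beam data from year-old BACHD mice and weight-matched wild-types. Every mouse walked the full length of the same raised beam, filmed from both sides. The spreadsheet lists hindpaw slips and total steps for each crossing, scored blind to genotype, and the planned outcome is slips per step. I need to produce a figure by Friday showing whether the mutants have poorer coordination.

A hasty figure could rank these mutants as more agile if it plotted crossing time. Between 2 and 12 months, BACHD mice can finish beams and poles sooner despite rotarod deficits, and young N171-82Q mice can also finish early. The untested suspicion is that sliding, poor braking or a rush to safety saves seconds. Times therefore need a prediction specific to model, age and task, with errors alongside.

My outcome, though, is already the errors. Every mouse covered the same distance, and arriving early earns no credit in slips per step. A higher value means poorer foot placement, so I can follow her plan unchanged.

I will divide each mouse's total slips by its total steps, plot one point per animal and compare genotypes with a two-sided test. I will show the sexes and give a confidence interval for the difference.

BACHD motor findings vary between laboratories, so I will spot-check the scoring and see whether our colony actually shows a gap. If the mutants slip more, the legend will say that their coordination is impaired.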